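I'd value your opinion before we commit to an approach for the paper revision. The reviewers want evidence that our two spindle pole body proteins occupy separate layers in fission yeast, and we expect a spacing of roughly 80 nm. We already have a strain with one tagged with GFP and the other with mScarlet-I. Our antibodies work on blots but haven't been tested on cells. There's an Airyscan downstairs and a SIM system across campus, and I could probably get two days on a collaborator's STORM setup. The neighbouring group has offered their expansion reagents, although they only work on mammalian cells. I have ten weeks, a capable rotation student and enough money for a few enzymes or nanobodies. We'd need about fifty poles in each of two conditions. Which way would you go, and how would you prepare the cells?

I'd use ultrastructure expansion microscopy (U-ExM) and image on the Airyscan. It's established in fission yeast, and fourfold expansion turns 80 nm into a comfortably resolved 320 nm. Your neighbours' reagents should do, provided you add wall digestion.

1. Fix log-phase cells in about 3.7% formaldehyde for 20 to 30 minutes. High-pressure freezing with freeze substitution is worth trying if preservation is poor.
2. Digest the wall with Zymolyase in buffer with 1.2 M sorbitol, adding an enzyme mix with alpha-glucanase activity if needed. Check with calcofluor, since leftover wall restricts expansion.
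3. Anchor in 0.7% formaldehyde and 1% acrylamide overnight at 37 °C. Gel in 19% sodium acrylate, 10% acrylamide and 0.1% bisacrylamide.
4. Denature for 90 minutes at 95 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 9.
5. Stain afterwards, as this destroys the tags' fluorescence. Blot antibodies often work on denatured proteins, so test yours alongside polyclonal anti-GFP and an anti-RFP that recognises mScarlet. Many nanobodies need the folded tag. Add an NHS ester dye to show the pole body.
6. Measure peak separations in side-on poles across three cultures per condition. Calibrate expansion from cell or nuclear width, and correct chromatic shift. One protein labelled in both colours makes a persuasive zero-distance control.

Give the student three weeks to get full expansion and specific staining, using an untagged strain as a control for the tag antibodies. That leaves four for collecting data and three for analysis.

I'd also book one early SIM session with your existing strain. SIM won't resolve 80 nm directly, but it can measure that offset between two well-registered colours. Switch to it if staining isn't working by week four, or use it as independent support. I'd leave STORM last, because two days is little time to optimise two colours and collect a hundred poles.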